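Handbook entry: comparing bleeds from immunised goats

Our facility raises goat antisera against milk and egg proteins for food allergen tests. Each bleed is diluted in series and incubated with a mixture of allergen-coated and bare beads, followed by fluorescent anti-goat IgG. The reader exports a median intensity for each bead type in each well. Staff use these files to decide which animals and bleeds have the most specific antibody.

Score bleeds by area under the curve whenever their plateaus are far apart. An EC50 describes only where a serum falls to half of its own maximum, so it can make a feeble bleed look excellent.

1. Plot all bleeds together without normalising them. Polyclonal sera may flatten at very different intensities, and normalising conceals this. EC50 is acceptable if they reach one plateau and differ by sideways shifts.
2. Subtract the bare-bead signal and integrate against log dilution, using fixed limits. This preserves height and keeps the areas comparable.
3. Dilute further any strong bleeds that meet at the bead or detector maximum, because a common ceiling hides their differences.
4. Titrate a pooled positive serum on each plate, so that drift is not mistaken for a changing response.
5. Record log(allergen-bead signal / bare-bead signal) at 1/100 as well. If it ranks bleeds as reliably as the area, one dilution will suffice.
6. Verify the order with an independent quantitative IgG assay for that allergen. The approach has limited validation and may behave differently with goat sera. Agreement supports ranking, but does not establish concentrations.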